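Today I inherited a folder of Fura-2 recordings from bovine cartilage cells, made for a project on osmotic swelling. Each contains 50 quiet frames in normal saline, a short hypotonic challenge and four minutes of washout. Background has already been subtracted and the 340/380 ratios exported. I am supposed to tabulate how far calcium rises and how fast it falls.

I can't assume the ratio has taken care of fading. If one channel dims faster, the resting level slides and distorts both measurements. Where can I see that slide alone? The end of washout won't do, since calcium may still be up. That leaves the opening 50 frames. I'll fit their field-mean ratio with D(t) = a·exp(−bt), allowing either direction, carry the curve through the recording, and scale each cell by D(0)/D(t). Baseline subtraction, peaks and decay fits come afterwards, once I've seen that silent cells stay flat.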